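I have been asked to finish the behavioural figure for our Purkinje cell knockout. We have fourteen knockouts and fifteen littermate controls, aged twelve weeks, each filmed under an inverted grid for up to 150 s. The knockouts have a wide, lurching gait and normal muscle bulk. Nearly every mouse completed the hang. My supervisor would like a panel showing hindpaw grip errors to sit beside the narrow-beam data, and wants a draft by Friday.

Before labelling that axis, I need to think about which mice will actually take their feet off. A sure-footed control can swing from its front paws and carry on, while a wobbly knockout will probably stay latched on. Controls might release ten or more times as often, so an error panel could show our phenotype upside down.

I will ask a blinded colleague to count hindpaw releases with the forepaws holding, and plot them as a tentative measure of ability. Clear misses and grip losses that cause an immediate drop will be listed apart.

A second panel will show the number of pauses and total time still, where higher is worse. These stops often last only a couple of seconds, so we will pilot a 1 s minimum on coded clips and then lock it. With hang times so alike, raw counts suffice.

This reading has not been widely tested, so I will compute Spearman correlations with beam slips for each genotype separately. If frequent releasers slip more, I will revisit it. The legend should also admit that tiredness or low exploration could produce pauses.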